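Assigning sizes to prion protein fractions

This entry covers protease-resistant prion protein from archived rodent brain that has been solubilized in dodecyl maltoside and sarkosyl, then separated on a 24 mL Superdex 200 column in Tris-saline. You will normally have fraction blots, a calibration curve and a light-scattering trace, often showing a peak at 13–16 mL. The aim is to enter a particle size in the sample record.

Calibration can greatly understate mass, probably because large particles adsorb until trailing micelles release them. Experience differs among labs, so test each preparation.

1. Assay from before the void until well past the micelles. Label by volume, because elution order may not reflect size.
2. Inject a matched detergent blank, because micelles alone can produce the scattering peak.
3. Repeat with both detergents in the running buffer. Movement to about 9–13 mL suggests adsorption.
4. Run load and peak on velocity gradients beside monomer and standards. This check matters most because it bypasses the resin. Include a detergent-containing gradient, and match sample density to the top layer to prevent reaggregation at an interface. Small oligomers remain high.
5. Assay before and after 300 kDa ultrafiltration. Heavy losses are only supportive, since membranes also bind protein.
6. Where results conflict, record the sedimentation bound, with source, disease stage and standards. These matter because late-disease particles are mostly hundreds of kilodaltons to megadaltons, whereas small oligomers can predominate early or after in vitro amplification.

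Enter unchecked samples as "size undetermined", adding "probably large multimers" only for protease-resistant late-disease brain material.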